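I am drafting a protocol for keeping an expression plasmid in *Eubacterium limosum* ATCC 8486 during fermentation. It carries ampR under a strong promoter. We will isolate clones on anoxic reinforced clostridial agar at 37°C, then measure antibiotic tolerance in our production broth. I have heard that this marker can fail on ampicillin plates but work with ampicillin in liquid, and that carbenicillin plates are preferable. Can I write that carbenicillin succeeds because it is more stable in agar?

No. The reason the two drugs differ here is unknown, and a difference in growth does not identify stability as its cause. You can state the behaviour firmly: "Under these plating conditions, ampR allows selective growth on approximately 15–25 µg/ml carbenicillin, whereas it can fail to protect on ampicillin."

You can also say that ampR can protect against up to about 5 µg/ml ampicillin in broth. That contrast with agar could come from the inoculum, the medium or the physiology of the cells.

Your protocol needs working doses, which you can establish as follows.

1. Make plates of each antibiotic at 0, 0.5, 1, 5, 10, 15, 20, 25, 35 and 50 µg/ml. Retain the closely spaced middle values. Threefold increments can pass over the carbenicillin window, and the familiar 50–100 µg/ml overshoots it.
2. Apply 5 µl each of plasmid-bearing and unmarked culture to separate halves. Record the least drug that wholly suppresses unmarked cells and the most that the plasmid-bearing cells withstand.
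3. At a dose between those limits, spread equal, diluted inocula of your strain and an empty-vector control lacking ampR. Require colonies from your strain only.
4. Repeat the selection with freshly transformed cells and a no-DNA sample, then verify the plasmid by PCR.
5. Titrate ampicillin separately in production broth, with several doses up to and around 5 µg/ml. Inoculate marked and unmarked cultures at the density planned for fermentation, and follow them for the length of a run. Growth of your strain indicates selection only when the unmarked culture is inhibited. If you want carbenicillin in the fermenter, titrate it there too, because the window above applies to agar.

Leave the stability explanation out. Specify 20–25 µg/ml carbenicillin for isolating clones, and authorise ampicillin for fermentation only at a dose that passes the broth control.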